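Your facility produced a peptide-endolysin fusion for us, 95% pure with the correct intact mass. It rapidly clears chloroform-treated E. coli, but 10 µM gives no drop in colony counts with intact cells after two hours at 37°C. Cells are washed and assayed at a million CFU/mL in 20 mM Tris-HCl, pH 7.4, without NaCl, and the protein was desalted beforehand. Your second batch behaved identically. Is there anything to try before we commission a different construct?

Yes, vary the buffer, pH and exposure time first. A fusion can look inactive in salt-free Tris at pH 7.4 yet kill in HEPES or slightly more alkaline Tris. Yours may differ, so compare 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, set at 37°C because Tris pH falls on warming. Plate at 0, 1, 3, 6 and 12 hours against matched enzyme-free controls. Confirm any killing in three cultures, then under your intended conditions of use.

Also try 0.5 mM EDTA, as the peptide may not be getting the enzyme across the outer membrane. Compare buffer, EDTA, fusion and fusion plus EDTA, including the parent endolysin if you have it. Killing only with EDTA confirms an entry problem in that buffer, and equal killing by the parent suggests the peptide adds little there.

The cells are the next suspect. Stationary cultures and strains with full O-antigen can be much less susceptible, so test mid-log K-12 alongside yours. In the same experiment, try 30 µM and 20 mM MES at pH 6, since some lysins kill better in mild acid.

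The protein could also be precipitating without salt, while leaving enough to clear chloroform-treated cells. Incubate it in assay buffer for two hours, spin and measure the supernatant. If much is lost, keep the stock in salt and assay at 25 to 50 mM NaCl. If a cleavable tag sits ahead of the peptide, remove it, as it may hinder membrane binding.

Should EDTA rescue it, formulating with EDTA or citrate may be enough for surface or topical use. If it must work alone and no usable buffer helps, I'd skip a third batch and screen a small panel with the peptide at the other terminus, a longer linker and a more amphipathic peptide such as SMAP-29.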